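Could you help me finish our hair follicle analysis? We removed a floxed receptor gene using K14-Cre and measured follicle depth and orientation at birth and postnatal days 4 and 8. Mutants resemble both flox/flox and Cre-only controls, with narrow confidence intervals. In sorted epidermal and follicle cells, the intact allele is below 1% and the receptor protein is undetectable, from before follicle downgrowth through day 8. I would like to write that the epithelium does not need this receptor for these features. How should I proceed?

Go ahead with that conclusion. A normal conditional mutant can mislead when nobody knows how much of the gene remains, because even an early, familiar driver may spare enough cells to hide a defect. Your sorted cells settle that question. Both the allele and its protein were essentially gone in the right tissue throughout the process, so you need not delay for a second driver.

First, finish the usual comparison, treating each mouse as a replicate and showing the differences with their confidence intervals.

Second, put the deletion data beside the follicle measurements. Experience with Cre lines varies across labs and alleles, so check that the panel covers every stage in your claim, and measure again if you change alleles.

Third, write: "The epithelial receptor is dispensable for follicle depth and orientation through postnatal day 8." Leave adult hair cycling outside the claim, since you have not examined it.

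A related receptor could be compensating. A combined deletion would test that if it interests you, but your statement stands without it.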